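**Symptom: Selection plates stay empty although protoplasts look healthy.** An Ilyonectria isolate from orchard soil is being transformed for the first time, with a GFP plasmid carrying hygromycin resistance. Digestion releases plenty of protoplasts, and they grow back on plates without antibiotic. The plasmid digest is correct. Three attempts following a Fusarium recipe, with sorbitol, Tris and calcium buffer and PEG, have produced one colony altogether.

**Remedy:** Remake both the buffer and the PEG solution with 200 g/L mannitol, using 40% PEG4000. This is near saturation, so warm it and watch for crystals. In Ilyonectria, mannitol can give tens of times more transformants than sorbitol or sucrose, and healthy regeneration does not show that a sugar supports transformation. The evidence covers few isolates, so check yours by crossing all three sugars with 20%, 40% and 60% PEG in triplicate. Hold protoplasts, DNA and plating medium constant, and choose by transformant count.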